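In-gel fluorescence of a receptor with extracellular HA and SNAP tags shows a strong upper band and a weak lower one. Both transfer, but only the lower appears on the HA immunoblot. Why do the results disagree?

The upper band is probably mature, glycosylated receptor whose HA epitope is no longer recognized, even when denatured, while the lower is the ER precursor with HA intact. SNAP labeling reports both. The mechanism is uncertain, and removing glycans may not restore detection. There are two main candidates:

1. Tyrosine sulfation of HA in the trans-Golgi is my first suspect, because it would block antibody binding only on the mature form. Express the receptor for 24 to 48 hours with about 30 mM sodium chlorate in low-sulfate medium, and see whether the upper HA band appears.
2. Proteolysis could remove HA while sparing SNAP, provided HA is outermost. Suspect this if chlorate does nothing.

Confirm the band assignments by SNAP detection after about 6 µM tunicamycin throughout expression, which should replace the upper band with a faster one. Endo H should shift only the lower one, if that carries glycans. Use SNAP fluorescence for quantification, summing both bands, and if you need a blot, use anti-SNAP or move HA to a cytoplasmic position.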